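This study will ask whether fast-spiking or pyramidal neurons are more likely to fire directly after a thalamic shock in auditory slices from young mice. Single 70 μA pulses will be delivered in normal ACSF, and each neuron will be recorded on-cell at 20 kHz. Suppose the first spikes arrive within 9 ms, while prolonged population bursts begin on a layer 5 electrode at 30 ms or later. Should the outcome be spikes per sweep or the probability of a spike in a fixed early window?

The usual approach is to score evoked responses in normal ACSF, and its weakness is that direct and network-driven spikes are pooled whenever the measurement is too slow to separate them. That happens with calcium imaging of slices that generate UP states. Because these bursts can begin at lower currents than detectable direct spiking, such imaging may require network suppression.

Here every spike is timed to a fraction of a millisecond, and the early response ends about 20 ms before the burst starts. The burst cannot have caused it. Suppression is therefore unnecessary and could reduce the very probability being measured.

For each neuron, we will divide the number of trials with a spike within 10 ms by the number of trials delivered. We will check that first-spike jitter is under 1 ms and test for antidromic firing with 10 μM CNQX plus 40 μM APV at the end of recording. Trials with a burst already under way at the stimulus will be excluded.

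Whole-sweep counts would mix burst spikes back in. We will therefore record in normal ACSF and compare the two cell types by early-window spike probability.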